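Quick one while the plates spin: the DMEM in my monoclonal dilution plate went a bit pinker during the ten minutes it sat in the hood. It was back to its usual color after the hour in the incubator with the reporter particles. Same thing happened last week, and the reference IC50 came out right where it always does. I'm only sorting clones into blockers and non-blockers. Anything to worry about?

No, carry on. DMEM is buffered with bicarbonate, so it loses CO2 in room air, the pH rises and the phenol red turns pinker. Small volumes in a plate do this within minutes, and the return to the usual color in the incubator shows that the pH came back down.

Antibodies generally tolerate a brief, mild shift like that very well. Your reference IC50 was also on target when the same thing happened last week, which is good evidence that the assay tolerates it too. Sorting blockers from non-blockers asks less of the assay than measuring an IC50, so call the clones as normal if today's reference and no-antibody wells are in their usual ranges.

If a bigger batch ever means plates sitting out for half an hour or more, park the finished ones in the incubator and add the particles last, since they are more sensitive than the antibodies. Medium with 10 to 25 mM HEPES also helps during long setups, but you don't need it for ten minutes.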